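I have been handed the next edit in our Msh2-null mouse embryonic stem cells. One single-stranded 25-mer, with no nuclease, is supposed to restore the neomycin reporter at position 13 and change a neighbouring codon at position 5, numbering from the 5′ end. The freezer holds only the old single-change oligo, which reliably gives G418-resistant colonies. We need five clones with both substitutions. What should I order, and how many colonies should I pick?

My first thought is to add the new base to the old design, but G418 only reports on the centre. The first six to eight nucleotides seem to get clipped off after annealing, so I might find my codon change in just one colony in ten.

Could I cap the 5′ end? A terminal locked base might give more colonies, but an endonuclease would still cut behind it. I need to protect the bonds just inward of my change. I will order phosphorothioates at 5–6, 6–7 and 7–8, with plain DNA at position 5 and a locked base at 13. Starting the block at 8 would leave a vulnerable gap.

The extra mismatch will cost colonies, so I will seed spare plates. I will also run an unprotected version and compare colonies per cell multiplied by p, the doubly edited fraction.

The evidence covers just one locus, so I must measure p myself. At 0.7 or better, ten picks give me five clones with 95% probability. I will freeze extras.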